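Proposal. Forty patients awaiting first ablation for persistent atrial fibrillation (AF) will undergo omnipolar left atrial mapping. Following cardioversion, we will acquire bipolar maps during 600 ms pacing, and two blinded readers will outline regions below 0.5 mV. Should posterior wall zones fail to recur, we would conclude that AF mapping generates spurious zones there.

Review. This negative conclusion would rest on one undemanding condition, in which weaknesses have no occasion to show. Dilute gels for brain organoids similarly score well in a simple plate assay, yet break during the shaking that real culture involves.

Here the omitted strain is rapid activation. Posterior wall muscle that copes at 600 ms may lose voltage near AF rates, so reproducible zones would be dismissed.

Slow pacing alone cannot show that they are spurious, as around 90% of missing left atrial zones reappear at 250 ms. Please add a 250 ms map with identical settings and 1:1 capture. Tabulate fixed zones (low at 600 ms), functional zones (low only at 250 ms) and unconfirmed zones (low at neither) separately.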